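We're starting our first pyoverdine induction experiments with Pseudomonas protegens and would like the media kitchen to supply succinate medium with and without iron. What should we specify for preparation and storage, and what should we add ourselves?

Ask the kitchen for one batch of succinate medium with no added iron, and add the iron to part of it yourselves on the day. Both conditions then share the same background, and the iron cannot precipitate during autoclaving or storage.

I would give the kitchen this specification:

1. Use 6 g K2HPO4, 3 g KH2PO4 (both anhydrous), 1 g ammonium sulfate, 0.2 g magnesium sulfate heptahydrate and 4 g succinic acid per litre, with no trace element mix.
2. Adjust to pH 7.0 with NaOH before autoclaving. This takes roughly 3 g per litre and is essential for growth.
3. Use ultrapure water and analytical grade salts, keeping to the same lots. Prepare it in clean polypropylene or polycarbonate, or glass soaked overnight in 1 M HCl and well rinsed, and avoid metal spatulas.
4. Autoclave at 121 °C for 15 to 20 minutes. Preferably add the magnesium from a sterile stock after cooling, to prevent cloudiness.
5. Store it tightly capped at room temperature, labelled with the batch and date, and use it within about a month.

For your own stock, dissolve ferric chloride hexahydrate at 50 mM (13.5 mg per mL) in 0.1 M HCl, filter sterilise it and refrigerate it in the dark. Add 1 mL per litre just before inoculation for 50 µM iron, and give the low-iron cultures the same volume of acid alone. A faint haze with iron is normal, so keep a blank of each medium.

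If you will test whether added pyoverdine induces synthesis, use ferrous sulfate for those cultures and their controls. At 2 µM it can keep the control repressed, whereas that little ferric chloride can leave production on and mask induction. Freshly dissolve the heptahydrate at 1 mM (27.8 mg per 100 mL), filter it and add 2 mL per litre, after the pyoverdine. Your strain may need more, so check that the iron-only control makes almost no pigment.

Wash the inoculum twice in unsupplemented medium, start at an OD600 of about 0.02 and shake at 28 to 30 °C in flasks no more than a fifth full. Expect yellow-green pigment within about a day in the low-iron cultures, but not with 50 µM iron. Measure supernatant absorbance at 400 nm, or fluorescence at 460 nm with 400 nm excitation, and divide by culture OD600. Dilute samples in pH 7 buffer first, because growth on succinate raises the pH and changes the signal.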